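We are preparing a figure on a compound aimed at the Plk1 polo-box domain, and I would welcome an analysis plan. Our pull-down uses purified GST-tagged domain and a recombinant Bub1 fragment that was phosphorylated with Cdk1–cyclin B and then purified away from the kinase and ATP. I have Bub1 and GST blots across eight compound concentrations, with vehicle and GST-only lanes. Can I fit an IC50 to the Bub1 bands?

These bands arise because Cdk1 puts a docking phosphate on Bub1, which the polo-box domain then grips. Recovery therefore depends on both the available domain and the amount of primed partner.

In treated mitotic cells, both can change. Plk1 inhibition probably reduces Cdk1 activity, so Bub1 can be lost without competition, and one would turn to phosphorylated PBIP1 with a resistant bait as a control. Your fragment was primed beforehand and the kinase and ATP were removed. Every tube starts with the same docking sites and has no feedback to alter them, so go ahead with the fit.

1. Subtract the GST-only background from each Bub1 band, using unsaturated exposures.
2. Divide by recovered GST-tagged domain to obtain R.
3. Plot 1 − R(compound)/R(vehicle) against log concentration and fit a sigmoidal curve.
4. Report the IC50 with both protein concentrations and the variation between replicates.

Reports of the indirect loss in cells are inconsistent. If you later dose cultures, test for it by asking whether Bub1 also leaves a compound-resistant bait.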